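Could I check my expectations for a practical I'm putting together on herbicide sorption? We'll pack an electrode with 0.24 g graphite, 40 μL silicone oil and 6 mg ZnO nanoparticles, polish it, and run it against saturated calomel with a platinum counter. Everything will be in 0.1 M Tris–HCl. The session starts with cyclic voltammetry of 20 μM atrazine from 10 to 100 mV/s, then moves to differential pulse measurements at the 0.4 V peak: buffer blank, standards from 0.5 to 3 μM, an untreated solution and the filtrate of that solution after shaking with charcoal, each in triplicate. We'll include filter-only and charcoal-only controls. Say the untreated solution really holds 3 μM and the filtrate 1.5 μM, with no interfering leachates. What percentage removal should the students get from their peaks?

In differential pulse voltammetry, the peak height above baseline follows the concentration still in solution, provided you stay within the linear range. Charcoal takes up some herbicide, filtration removes the charcoal, and the electrode responds to what remains. Both 3 and 1.5 μM lie within your standards, so the students can read them off the calibration line.

That assumes a steady electrode response, so I'd ask whether repeated scans could foul the paste or wear away the ZnO. The heaviest exposure is the cyclic voltammetry at 20 μM, but that comes before calibration, so any lasting loss is shared by standards and samples. Only drift during the later measurements counts, and those are brief scans at a few micromolar, converting very little material in a mild buffer. Even a 5% loss of sensitivity just before the filtrate would only move the result to about 52.5%. A loss large enough to spoil the exercise should show up as steadily shrinking triplicates, and I wouldn't expect it here.

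So the students should get about 50% removal: 100 × (3 − 1.5)/3. The filtrate's blank-corrected peak should be roughly half the untreated one, though they should convert to concentrations first in case the line has an intercept. If the filter-only control matches the untreated solution, they can credit all that removal to the charcoal.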